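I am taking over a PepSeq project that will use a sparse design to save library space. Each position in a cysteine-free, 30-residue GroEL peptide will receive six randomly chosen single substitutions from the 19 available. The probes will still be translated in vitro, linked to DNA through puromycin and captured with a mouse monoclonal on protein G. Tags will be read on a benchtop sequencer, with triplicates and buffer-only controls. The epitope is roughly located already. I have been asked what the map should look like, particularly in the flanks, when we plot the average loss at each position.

Before averaging anything, I must mark which variants introduce cysteine and plot them separately. Under this protocol, a single cysteine can lower enrichment anywhere in the peptide, including the flanks, and a loss is my first expectation. Sampling fewer variants or changing the sequencer does not change the probes being captured.

The random design makes this easy to miss. Roughly a third of positions will draw cysteine, and there it will supply one of only six scores. Those positions could show dips in the average that look like scattered extra contacts. I should also expect other flanking substitutions to move scores widely, without a consistent direction by amino acid. The flanks need not be flat.

Disulfide formation is one possible reason for the cysteine loss, and poorer translation is another. I should not assume that dimers will boost the signal, or that the buffer-only controls will fix the loss, since they only correct for tag abundance.

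I will handle the job in this order:

1. I will reserve cysteine, serine and alanine variants at about five positions well outside the epitope, so that the controls are not left to chance.
2. I will run these in triplicate with wild type and confirm that wild type enriches strongly.
3. If cysteine is consistently lower or higher than the others, I will leave it out of the averages and contact calls. If it behaves like them, I will keep it in.
4. I will inspect the individual substitutions behind each dip and call a position critical only when most of them, covering varied chemistry, abolish binding.
5. Where the random draw gives too little variety, I will order more substitutions. The rule of 12 failures out of 19 cannot be applied to six variants.

I will tell the team to expect uneven flanks, and to discard any apparent contact supported only by cysteine.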